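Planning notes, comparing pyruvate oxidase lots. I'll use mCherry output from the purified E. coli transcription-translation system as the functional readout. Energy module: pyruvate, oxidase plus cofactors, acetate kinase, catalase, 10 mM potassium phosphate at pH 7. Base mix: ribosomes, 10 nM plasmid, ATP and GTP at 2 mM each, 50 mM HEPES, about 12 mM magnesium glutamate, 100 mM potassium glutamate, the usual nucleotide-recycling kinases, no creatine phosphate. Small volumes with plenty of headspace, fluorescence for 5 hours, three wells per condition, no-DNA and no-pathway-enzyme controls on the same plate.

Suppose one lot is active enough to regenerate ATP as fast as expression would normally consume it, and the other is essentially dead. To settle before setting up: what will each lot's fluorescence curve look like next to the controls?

The active lot should give a lag while mCherry is made and matures, then a sustained rise that slows over a few hours. The dead lot should track the no-pathway-enzyme control, and no-DNA wells should stay flat.

Could the starting nucleotides support enough expression to hide the difference? ATP and GTP supply roughly 4 to 8 mM of usable phosphate bonds, and each mCherry costs roughly 1,000, giving a ceiling of a few micromolar protein. The real yield will be far lower, because transcription and idle hydrolysis draw on the same pool, and translation stalls as ADP and GDP accumulate. Without creatine phosphate, the recycling kinases only redistribute that energy. Both lots get this brief allowance, but only the active one replenishes it.

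The expected separation therefore holds. The active lot should climb well above both controls, while the dead lot overlays the no-pathway-enzyme wells, with at most a small early rise to a low plateau above the no-DNA baseline.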